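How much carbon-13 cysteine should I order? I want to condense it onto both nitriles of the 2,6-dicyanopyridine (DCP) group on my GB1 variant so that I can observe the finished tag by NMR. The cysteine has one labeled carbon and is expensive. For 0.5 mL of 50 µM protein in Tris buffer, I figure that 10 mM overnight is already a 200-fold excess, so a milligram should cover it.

Budget about 31 mg, which gives 0.5 M in your volume. Despite the excess, 10 mM overnight converts neither nitrile on salt-free GB1. Adding 300 mM NaCl, which conceivably eases charge repulsion, gets you only one. With 0.5 M cysteine and 300 mM NaCl, both react in 30 minutes. Somewhat less might serve, but below about 100 mM the second nitrile generally survives.

Order for 0.5 M, include the salt and 10 mM TCEP at pH 7.5, and start NMR once intact mass shows +210 Da, the usual +208 Da plus your two labels.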